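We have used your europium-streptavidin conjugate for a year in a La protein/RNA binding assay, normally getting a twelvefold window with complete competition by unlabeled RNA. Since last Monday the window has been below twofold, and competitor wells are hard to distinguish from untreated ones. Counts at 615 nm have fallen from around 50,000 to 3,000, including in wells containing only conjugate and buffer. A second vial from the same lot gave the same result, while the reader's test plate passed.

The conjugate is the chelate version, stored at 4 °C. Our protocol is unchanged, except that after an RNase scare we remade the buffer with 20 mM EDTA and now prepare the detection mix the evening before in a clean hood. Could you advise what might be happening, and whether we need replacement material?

The most likely cause is the overnight incubation in 20 mM EDTA, which can strip europium from the chelate. The loss of 615 nm signal in conjugate-only wells points to the donor, and a second vial would fail in the same buffer. Your stocks are probably fine, provided that buffer was not added to them.

To confirm, dilute stock conjugate to your usual concentration in EDTA-free buffer and in the new buffer. Read both immediately, after an hour and the next morning, keeping them sealed and dark. The EDTA-free sample should stay near 50,000 counts while the other falls. If both hold up, check for exposure to the hood's UV lamp or adsorption to the tube overnight.

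For your next assay, discard the prepared detection mix, return to your original buffer and dilute the conjugate on the day of use. If you need EDTA, keep it to about 0.1 mM. Nuclease-free reagents and an RNase inhibitor at 0.1 to 0.5 U/µL will protect the RNA better, since RNase A-type enzymes do not need metal ions.

If a fresh EDTA-free dilution also reads low, check the buffer pH and saved reader settings, then send us the lot number and those readings so that we can look into replacement.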